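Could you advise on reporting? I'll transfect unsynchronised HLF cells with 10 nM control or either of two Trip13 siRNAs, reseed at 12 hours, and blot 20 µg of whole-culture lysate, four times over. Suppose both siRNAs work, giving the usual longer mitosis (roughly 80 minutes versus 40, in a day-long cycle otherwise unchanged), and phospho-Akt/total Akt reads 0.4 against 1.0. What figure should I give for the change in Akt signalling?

My first thought is that a whole-culture lysate averages over cell-cycle stages, so I should check whether the extra mitotic cells could produce this drop. Forty minutes out of 24 hours is roughly 3% of the cycle, and 80 minutes is roughly 5 to 6%. The actual fractions in a growing culture will be slightly lower, but either way knockdown moves only about two or three cells in every hundred into mitosis. Even if those cells had no phospho-Akt at all, the ratio would fall only to about 0.97. Reaching 0.4 that way would need around 60% of the culture in mitosis. Losing some rounded cells during harvesting would be just as negligible.

I also wonder whether the knockdown cultures could be sparser, since density can affect Akt. But adding 40 minutes to a day-long cycle changes cell number by only a few percent over two or three days, far too little to be a plausible cause. An off-target effect is unlikely too, given that two different siRNAs agree at 10 nM.

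So I would report an approximately 60% reduction in phospho-Akt relative to total Akt after Trip13 knockdown, or 0.4 of control, with no correction for mitosis. I would give each siRNA's value and its spread across the four experiments, and name the phosphosite and harvest time. I would word it as reduced Akt phosphorylation, since that is the measure of signalling the blot provides.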